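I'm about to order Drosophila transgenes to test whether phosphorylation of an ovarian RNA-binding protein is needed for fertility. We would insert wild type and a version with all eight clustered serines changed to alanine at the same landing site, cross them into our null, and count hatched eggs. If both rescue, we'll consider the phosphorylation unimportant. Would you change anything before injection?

Yes, add partial mutants. Removing every serine from a cluster can conceal a defect that appears when only some are removed. That behaviour is known in yeast Ltv1 and untested in your fly protein, so treat rescue by the eight-alanine transgene as inconclusive.

Because the combination can matter, make separate constructs replacing the first four, middle four and last four serines. Inject them in the same round as your planned pair, at the same landing site, and judge the cluster from hatch rates across all five transgenes and the null.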